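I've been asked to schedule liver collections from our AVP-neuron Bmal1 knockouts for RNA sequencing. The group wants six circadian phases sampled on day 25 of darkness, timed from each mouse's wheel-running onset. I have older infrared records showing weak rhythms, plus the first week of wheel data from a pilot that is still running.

I should score the pilot's fourth week separately before promising any collection times. These knockouts generally stay faintly rhythmic by home-cage motion, but most lose rhythmic running after 10–20 dark days, so day 25 may offer no usable onset. Wheels can't be counted on to steady them, and borrowing a period across assays is reasonable only for robust rhythms. I'll compare first-week and fourth-week periodograms per mouse and add temperature as a candidate phase marker. Labs disagree on this, so our pilot must check it.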